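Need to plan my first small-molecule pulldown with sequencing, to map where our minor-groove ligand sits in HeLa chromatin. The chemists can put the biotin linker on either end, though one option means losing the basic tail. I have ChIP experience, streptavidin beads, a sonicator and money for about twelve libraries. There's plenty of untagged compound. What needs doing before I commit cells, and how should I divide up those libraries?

Keep the basic tail, since it usually contributes affinity and uptake. If it sits in the groove, it may also exclude GC sites, so losing it could shift or even reverse the preference you're mapping.

1. Confirm that the conjugate retains affinity and selectivity by melting against the parent. Include GC-substituted sites the parent rejects, and require the same ranking.
2. Check that it captures target DNA from a mixture under your wash conditions. If it washes off, add a photocrosslinker, since formaldehyde may not trap it.
3. Pilot 0.1, 1 and 10 µM on sheared chromatin (200 to 500 bp), precleared with beads. Use qPCR at predicted positive and negative sites, and require enrichment that untagged compound suppresses.
4. For live-cell mapping, check nuclear entry and toxicity, then repeat the pilot in cells.

Sequence three biological replicates each of probe, probe plus 20- to 50-fold untagged competitor, biotin-linker alone and input. Aim for 30 million paired-end reads each, and match PCR cycles because amplification underrepresents AT-rich DNA.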